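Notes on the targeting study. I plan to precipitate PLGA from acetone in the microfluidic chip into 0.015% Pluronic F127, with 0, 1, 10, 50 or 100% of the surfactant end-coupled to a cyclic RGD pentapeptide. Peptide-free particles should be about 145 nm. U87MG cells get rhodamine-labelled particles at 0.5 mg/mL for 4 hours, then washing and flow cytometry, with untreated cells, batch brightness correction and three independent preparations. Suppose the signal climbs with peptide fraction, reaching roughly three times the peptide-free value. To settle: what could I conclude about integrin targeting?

Brightness correction removes differences in dye loading, untreated cells set the background, and three preparations guard against an odd batch. The remaining question is whether the peptide could raise uptake just by changing particle size or charge.

A cyclic pentapeptide weighs roughly 0.6 kDa against about 12.6 kDa for F127, so even coupling both ends adds only around 10% to the surfactant's mass. It sits at the tips of the PEO chains, leaving the hydrophobic anchor and steric layer largely intact. Size should still be set mainly by mixing and PLGA concentration, which all batches share. The arginine and aspartate charges cancel, so typical coupled cyclic RGD is close to neutral. Tripling uptake nonspecifically would need something like aggregation, a large size shift or a distinctly cationic surface, and none is likely from this modification. Routine size and zeta potential readings can document that.

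Meanwhile, U87MG cells carry abundant αvβ3, cyclic RGD binds it well, and a graded rise with ligand fraction is what that interaction predicts. Competition with free cyclic RGD, or a cyclic RAD particle, would establish receptor specificity directly.

I could conclude that RGD decoration increases particle association with U87MG cells, counting both bound and internalised particles, in a ligand-dependent way and by up to about threefold. That is good evidence that the integrin targeting works in these cells.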